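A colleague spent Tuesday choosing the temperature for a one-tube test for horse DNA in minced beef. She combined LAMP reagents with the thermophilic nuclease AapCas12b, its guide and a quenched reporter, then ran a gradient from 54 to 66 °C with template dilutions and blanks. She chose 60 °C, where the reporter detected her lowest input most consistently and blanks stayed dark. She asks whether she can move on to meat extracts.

Her choice is sound. The usual LAMP range becomes too hot when the tube contains an only moderately heat-tolerant nuclease, such as SfaTnpB. In that case it pays to sacrifice amplification and search below 50 °C, since little amplicon is needed for signal. AapCas12b, however, is thermophilic and works at ordinary LAMP temperatures, so that conflict is absent. She measured the reporter itself, and her best setting lay inside the gradient. She should keep 60 °C and proceed to routine validation on meat extracts and related species.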